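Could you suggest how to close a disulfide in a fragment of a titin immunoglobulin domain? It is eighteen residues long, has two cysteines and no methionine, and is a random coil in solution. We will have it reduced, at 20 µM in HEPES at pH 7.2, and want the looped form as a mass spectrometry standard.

With anything from titin, I first ask whether the reagent must get through something to meet its target. A sheltered target can remain untouched while reagent abounds outside. In complete immunoglobulin domains, buried cysteine pairs can stay mostly reduced after days in 0.3% hydrogen peroxide, probably because the fold excludes it. Those call for an overnight treatment that includes 1 mM CuCl₂.

That difficulty requires a folded core, however, and a random coil has none. Both your thiols are bathed in solvent, so use ordinary dilute peroxide without copper. Follow the reaction by liquid chromatography and mass spectrometry, looking for the loss of 2 Da, and then purify the looped monomer.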